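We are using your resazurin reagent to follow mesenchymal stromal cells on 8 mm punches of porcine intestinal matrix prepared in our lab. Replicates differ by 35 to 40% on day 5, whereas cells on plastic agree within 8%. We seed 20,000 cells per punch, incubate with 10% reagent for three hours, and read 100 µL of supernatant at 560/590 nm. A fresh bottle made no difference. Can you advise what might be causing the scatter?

The likeliest cause is uneven seeding, since your plastic controls show that the reagent is working. Check these in order:

- Cells may run off the punches. Seed in 15 to 20 µL, allow one to two hours for attachment before topping up, and move punches to fresh wells before assaying.
- Punches may differ in surface or residual detergent. Keep the same side up, match thickness, wash longer and presoak overnight in medium. If you use jejunal submucosa, punch its smooth and wrinkled regions separately and compare them. Endothelial cells can survive better on smooth tissue, and if yours do too, keep replicates within one region.
- Matrix can trap dye. Shake gently during incubation, mix before sampling and include cell-free punches as blanks.

To distinguish these, assay on day 1. Early scatter suggests seeding, while scatter that develops later or follows region suggests the matrix. If a DNA assay, corrected for unseeded punches, shows even cell numbers, suspect dye trapping and use DNA as your endpoint.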